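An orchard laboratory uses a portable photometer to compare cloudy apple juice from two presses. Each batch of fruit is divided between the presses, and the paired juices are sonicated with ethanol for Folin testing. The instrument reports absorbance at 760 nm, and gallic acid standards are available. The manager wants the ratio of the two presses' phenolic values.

Let D be the dissolved reactive concentration and P the accessible concentration still on particles after sonication. With calibration slope m, intercept b and scattering S, a simple model of blank-corrected absorbance is A = b + m(D + P) + S.

Clarifying before reaction removes both S and P, whether by membrane or fast centrifuge, leaving A = b + mD. Clarifying afterwards removes S but keeps the dissolved colour that P produced, leaving A = b + m(D + P).

The fraction lost by clarifying early is thus P / (D + P), which can be around a fifth to a third. It cancels from the ratio only if it is equal for both presses.

Hence resuspend, react the uncleared extract for the full fixed time, filter through 0.22 μm Nylon 66 and read promptly. With identically treated standards and blanks, concentration is dilution factor × (A − b) / m.

This mechanism is probable but unproven, and both terms include nonphenolic reductants. Estimate each press's loss by running both orders, and test for colour retention using filtered and unfiltered reacted standards.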